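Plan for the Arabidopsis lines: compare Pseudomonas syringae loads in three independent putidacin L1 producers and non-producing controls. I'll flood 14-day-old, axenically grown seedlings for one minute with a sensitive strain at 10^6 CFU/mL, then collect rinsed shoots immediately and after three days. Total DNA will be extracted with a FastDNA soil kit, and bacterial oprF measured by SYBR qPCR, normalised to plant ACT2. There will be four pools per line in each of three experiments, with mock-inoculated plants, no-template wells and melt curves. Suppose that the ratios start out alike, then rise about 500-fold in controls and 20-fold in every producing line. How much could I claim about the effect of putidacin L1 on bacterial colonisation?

I start with the size of the effect: from similar starting ratios, a 500-fold rise against a 20-fold rise leaves about 25 times less bacterial DNA per unit of plant DNA in the producers. Seeing that in three independent lines makes an insertion-site accident unlikely.

Could putidacin released during homogenisation create the difference? It might kill bacteria in an extract, which would matter for colony counts, but here I am deliberately lysing everything and measuring DNA. A cell killed at harvest still contributes its oprF, so that concern falls away.

The converse is that qPCR also counts bacteria that died on the plant, for as long as their DNA persists. That would most likely inflate the producers' apparent load and understate the reduction in living cells. It limits what I can say about viability, but gives me no reason to doubt the direction of the result.

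Then I wonder about the denominator. If control seedlings become badly diseased and lose plant DNA, their oprF to ACT2 ratio will rise for that reason too. To explain the whole difference, though, they would need to lose about 96% of their ACT2 relative to the producers. That would mean near-total tissue destruction, obvious in both the seedlings and the raw ACT2 values for comparable input. A modest loss would only trim the estimate.

So I can claim that putidacin L1 expression substantially restricts colonisation by this sensitive strain, reducing shoot-associated bacterial DNA roughly 25-fold, or 1.4 logs, at three days in flooded axenic seedlings. The bacteria still multiply about 20-fold relative to plant DNA, so the protection is partial. I would not claim to have distinguished killing from slowed growth, or internal bacteria from firmly attached surface ones, and protection of mature, soil-grown plants would need its own experiment.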